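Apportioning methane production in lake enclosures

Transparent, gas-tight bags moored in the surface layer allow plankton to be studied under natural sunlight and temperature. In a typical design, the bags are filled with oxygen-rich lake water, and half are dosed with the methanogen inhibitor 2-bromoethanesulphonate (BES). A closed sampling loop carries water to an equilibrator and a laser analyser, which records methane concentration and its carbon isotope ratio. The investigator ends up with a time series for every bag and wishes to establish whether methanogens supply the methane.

It is tempting to assign whatever production disappears in the dosed bags to methanogens. However, BES can also increase production in sunlit, oxygenated water, occasionally by more than tenfold. The contrast between bags is therefore:

undosed rate − dosed rate = eM − S

M denotes methanogenic production, e its inhibited fraction, and S the additional net production induced elsewhere. Overlapping curves could conceal considerable methanogenesis, however precise the analyser and however complete the inhibition.

**Obtain independent evidence first.** Filter water at deployment and recovery, giving priority to undosed bags, and measure mcrA and methanogen 16S rRNA as both genes and transcripts. A sufficiently sensitive negative result argues for a minor role. Expression combined with lower production under BES indicates participation but leaves its size open.

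**Add diagnostic treatments.** Deploy clear and opaque bags with and without BES, and a sterile-filtered pair to reveal abiotic production. Include a high-light treatment near 500 µmol photons per square metre per second. If strong light and BES both raise production, phototrophs may be involved, although reduced oxidation can also explain the light response.

**Measure early rates.** Retire three bags per treatment at several times during the first day, following oxygen throughout. Apply two-sided tests to the slopes. Longer records need piecewise fits because production and consumption can alternate.

**Examine the wider community.** Express transcripts relative to recA for phnJ (methylphosphonate cleavage), pmoA (oxidation), and the protochlorophyllide and chlorophyllide reductases. Induction of these reductases by BES warns of effects beyond methanogens.

**Calculate source signatures.** Where oxidation is negligible, concentrations C and isotope values δ give:

δsource = (Cfinal × δfinal − Cinitial × δinitial)/(Cfinal − Cinitial)

BES-stimulated methane can be lighter than −55‰ and so resemble archaeal methane.

Evidence for the photosynthetic mechanism is thin, and masking is deduced from the accounting. Repeat deployments through the season, since stimulation is too variable for a standard correction. Where independent evidence is lacking, present only the net response to BES.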